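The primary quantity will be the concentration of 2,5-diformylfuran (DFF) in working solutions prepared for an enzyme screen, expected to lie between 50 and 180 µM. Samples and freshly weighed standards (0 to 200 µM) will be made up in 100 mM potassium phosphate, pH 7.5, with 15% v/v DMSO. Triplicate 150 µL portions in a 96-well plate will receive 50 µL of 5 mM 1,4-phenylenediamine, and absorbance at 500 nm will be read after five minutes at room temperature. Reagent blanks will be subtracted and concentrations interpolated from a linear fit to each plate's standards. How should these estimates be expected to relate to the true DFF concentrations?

Your colour comes from DFF condensing with the diamine to form conjugated imines. Each well contains 1.25 mM diamine and at most 150 µM DFF, so you have at least an eightfold molar excess.

DMSO, about 11% after mixing, could alter the reaction rate, while phosphate can catalyse condensation and water reversibly hydrates the aldehyde. However, your standards experience all of this equally, so even incomplete colour development calibrates out with matched timing. DMSO would have to suppress the signal severely to compromise 50 µM, which is unlikely in a mostly aqueous mixture. It should also help keep the imine products dissolved, and it is compatible with polystyrene at this level. Any appreciable curvature would show in your standards.

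The diamine also oxidises in air to coloured products that absorb near 500 nm. With fresh reagent and only five minutes of incubation, that contribution should be small and covered by your blank. Even if you use the dihydrochloride, its roughly 2.5 mM of acid will barely shift the final 75 mM phosphate. These working solutions contain no enzyme or other component that would accelerate oxidation in the samples alone.

You should therefore expect the estimates to agree with the true DFF concentrations across 50 to 180 µM, within ordinary weighing, pipetting and fitting error, roughly 5 to 10% and proportionally worst at the low end. Keep the interval from addition to reading consistent across wells. No dilution correction is needed, because standards and samples are diluted identically.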